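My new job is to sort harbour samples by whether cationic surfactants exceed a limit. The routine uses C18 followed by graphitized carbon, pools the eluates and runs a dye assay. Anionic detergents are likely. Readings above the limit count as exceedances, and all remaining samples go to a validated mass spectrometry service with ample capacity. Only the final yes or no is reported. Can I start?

A mixed extract entering a sensitive reaction makes me pause, because other constituents can smother the signal. Enzyme tests can miss a diatom polymer in crude concentrate, possibly through inhibition by neighbouring polymers. Here, pooling returns anionics to the cationic fraction and lowers its reading, which would normally make me assay the extracts separately.

But could that change a verdict? A sample that exceeds the limit despite masking would also exceed it without masking. One dragged below the limit goes to mass spectrometry, which doesn't rely on dye binding. No sample is cleared on colour alone, so I'll pool the eluates and run the routine as written.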